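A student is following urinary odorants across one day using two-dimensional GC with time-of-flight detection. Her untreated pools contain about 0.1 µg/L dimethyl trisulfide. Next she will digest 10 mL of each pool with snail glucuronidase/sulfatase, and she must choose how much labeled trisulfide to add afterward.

What would most people try first? They would add 1 ng, reasoning that a compound with nowhere to attach a glucuronide will remain unchanged.

Why does that fall short? Digestion typically raises this odorant about fifteenfold anyway, overshooting a calibration that covers analyte-to-standard ratios of 1:5 to 5:1.

What should she do? She should multiply untreated concentration by volume and expected rise, giving about 15 ng. Support for that factor is limited, so she should digest a few pools first and adjust the spike until analyte and standard roughly match.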